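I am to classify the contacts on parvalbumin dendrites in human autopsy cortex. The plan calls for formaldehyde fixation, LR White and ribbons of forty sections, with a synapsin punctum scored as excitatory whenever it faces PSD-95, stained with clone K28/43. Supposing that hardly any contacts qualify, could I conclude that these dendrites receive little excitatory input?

My classification treats failure to bind one site as absence of a whole protein, in material that has had time to change. But binding needs the site to be intact and reachable. I remember that an antiserum can miss an assembled membrane channel on a blot while another antibody reveals it, possibly because assembly buries the sites it needs.

My vulnerable site is the K28/43 epitope. This clone labels mouse and surgical cortex, yet gives almost nothing specific in autopsy cortex embedded the same way. Postmortem masking is only a candidate explanation, but the consequence is clear: I would file excitatory contacts as nonexcitatory and invent a wiring rule.

So I couldn't draw that conclusion. I'll first screen the siblings K28/77, K28/74 and K28/37, which do label autopsy synapses, titrating them on 70 nm serial sections from several of our donors. I want puncta that cross at least two sections, face synapsin and stay out of nuclei. I'll classify with the best clone, and believe a shortage on these dendrites only if a second reproduces it.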